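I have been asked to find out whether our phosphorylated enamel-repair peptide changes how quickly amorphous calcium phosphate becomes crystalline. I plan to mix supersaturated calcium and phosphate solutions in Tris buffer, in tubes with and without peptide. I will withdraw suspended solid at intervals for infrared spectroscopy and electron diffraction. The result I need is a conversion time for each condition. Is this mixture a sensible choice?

My first thought is that buffer can hide ordered repair. Two related peptide coatings give disordered mineral on etched bovine enamel after three days in it, yet work in artificial saliva, and the reason is uncertain. If I were judging repair, I would use six days in saliva. But my tubes contain no enamel. I am timing conversion in solution, so precipitation is the very process I need to follow. I will keep the buffer, match the mixing and temperature across tubes, and compare conversion times with the peptide-free control.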